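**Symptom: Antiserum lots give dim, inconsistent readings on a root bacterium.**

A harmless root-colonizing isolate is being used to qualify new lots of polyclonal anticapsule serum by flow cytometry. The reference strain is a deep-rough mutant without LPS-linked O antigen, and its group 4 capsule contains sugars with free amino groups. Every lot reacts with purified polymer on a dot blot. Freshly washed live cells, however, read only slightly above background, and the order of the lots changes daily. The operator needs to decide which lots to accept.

**Likely cause:** The capsule may be coming off during washing and staining. Keeping cells alive seems to protect the epitopes from aldehyde, but polyclonal binding can survive mild fixation, and the amino groups probably allow formaldehyde to tie the polymer to neighboring chains and proteins.

**Remedy:** Fix before the first wash. Fixative added only after staining comes too late.

1. Start a culture at OD600 0.05 and harvest at 0.5.
2. Spin once, gently, without rinsing.
3. Suspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin (about 0.2% formaldehyde). Leave out Tris, glycine and BSA, which use up the fixative.
4. Mix overnight at room temperature.
5. Wash away the formalin. Add antiserum for one hour at 4°C, testing dilutions from 1:500 to 1:10,000 for the best separation from a polymer-negative strain.
6. Wash with PBS containing 1% BSA and add fluorescent secondary antibody for one hour on ice.
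7. Wash, post-fix for 20 minutes on ice in PBS with 4% formalin, and acquire.
8. Subtract the secondary-only mean from each sample mean, then compare lots.

**Verification:** Support for this remedy comes from a single polymer, so test it on your organism. Divide several independent cultures into live and fixed portions, with polymer-negative cells and preimmune serum under both treatments. Adopt fixation if the specific signal becomes brighter and more reproducible while those controls stay negative.

**If trouble persists:** A drop in signal after fixation suggests epitope damage, so shorten the exposure. Dot-blot the washes to look for shed material. If surface location matters, confirm that fixed cells exclude an antibody to a periplasmic protein, because polymer can also lie in that compartment. Do not reject a serum lot on weak live staining alone.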